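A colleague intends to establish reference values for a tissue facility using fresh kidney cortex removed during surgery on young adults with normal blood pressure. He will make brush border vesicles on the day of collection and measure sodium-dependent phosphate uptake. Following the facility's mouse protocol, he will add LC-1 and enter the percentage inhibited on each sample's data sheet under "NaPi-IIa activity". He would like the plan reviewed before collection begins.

A data sheet filled in this way could credit one transporter with the work of its relatives. LC-1 blocks all three SLC34 members, namely NaPi-IIa, NaPi-IIb and NaPi-IIc. The mouse protocol gives no warning of this, because the last two contribute next to nothing in kidney vesicles from normally fed C57BL/6 animals.

In vesicles from frozen kidneys of infants and of hypertensive adults in late middle age, LC-1 suppresses roughly 20–40 percentage points more sodium-dependent uptake than the NaPi-IIa-selective inhibitor BAY-767. The gap has not been established in fresh tissue from young adults, but he should not assume that it vanishes there.

The main revision is to test both compounds on every sample. That is the advised course for human material, even though the resulting estimates lack an outside check on NaPi-IIa activity.

First, he should split each preparation three ways, into 100 µM LC-1, 100 µM BAY-767 and vehicle, all containing 1% DMSO. Solubility rules out higher doses.

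Next, he should time uptake for 10 seconds at 25°C and pH 7.4, in both 125 mM NaCl and 125 mM KCl, and take the difference. Each compound's effect is the fall in that difference, expressed as a percentage of the vehicle value. If neither has an effect, the reagents and assay need attention.

The sheet then needs three entries. LC-1 supplies "estimated total SLC34 activity". BAY-767 supplies "NaPi-IIa lower bound, if selective at 100 µM". The first minus the second is "additional LC-1-sensitive uptake", with no transporter named, since a discrepancy does not reveal its own cause. Both inhibitor values stay on the sheet when they coincide, because that does not demonstrate full or selective inhibition.

He should add the BAY-767 arm, revise the sheet and then begin collecting.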